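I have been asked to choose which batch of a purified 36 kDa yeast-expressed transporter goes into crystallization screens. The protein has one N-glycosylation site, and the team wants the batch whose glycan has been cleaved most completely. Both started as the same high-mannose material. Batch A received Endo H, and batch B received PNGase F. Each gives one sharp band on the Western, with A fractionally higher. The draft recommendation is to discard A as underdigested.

Two finished reactions can give exactly these bands. Endo H leaves a GlcNAc that PNGase F does not, and even that 0.2 kDa can visibly retard a small membrane protein. I therefore can't reject A on height.

I'll digest starting material exhaustively with each enzyme and run the products adjacently, flanked by the batches. If the standards separate reproducibly and A matches the Endo H standard, A stays eligible, provided one residual sugar is acceptable. If they merge, my gel can't distinguish one sugar from none, and I'll request intact mass measurements before choosing.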